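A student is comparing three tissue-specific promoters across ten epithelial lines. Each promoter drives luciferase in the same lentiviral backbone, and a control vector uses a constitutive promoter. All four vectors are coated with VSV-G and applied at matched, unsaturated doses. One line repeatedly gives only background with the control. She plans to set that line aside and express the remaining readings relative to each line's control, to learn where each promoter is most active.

**Question 1. When would excluding a line and dividing by a VSV-G control be misleading?**

It misleads when the test particles carry other envelopes. A line can resist VSV-G entry while admitting the same core through a different glycoprotein. Exclusion then loses true positives, and a small denominator exaggerates the scores. In that design, signal from any envelope qualifies the line.

**Question 2. Could that happen in her experiment?**

It could not, because all four vectors enter through VSV-G. Poor entry lowers the test and control readings by about the same factor, which cancels in the ratio. None of her vectors offers another route into the cell.

**Question 3. How should she analyse the readings?**

She should follow her plan. For each line with a control clearly above background, she calculates (test − background)/(control − background) and reports it as activity relative to the constitutive promoter, whose own strength can vary between lines. She lists the remaining line as not measurable with this assay, since it provides no usable denominator.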